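Calcium dyes are meant to report changes inside living cells. In inner-ear hair cells, however, the upper region stays bright when sensory channels close, probably because organelles trap dye. Measuring the whole cell understates the fall elsewhere.

Behavioural averages can fail more severely. Attentive mice choosing between two sides tend to switch after a mistake, but inattentive spells of choosing one side supply so many errors that pooled data suggest repetition. Both measurements blend parts that behave differently.

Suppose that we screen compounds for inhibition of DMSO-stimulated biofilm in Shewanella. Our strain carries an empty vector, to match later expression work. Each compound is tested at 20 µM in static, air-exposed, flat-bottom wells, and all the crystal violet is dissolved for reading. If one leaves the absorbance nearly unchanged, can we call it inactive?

This reading also adds unlike regions, so an unresponsive one can drown a responsive one. The air–liquid ring corresponds to the persistently bright zone, and the bottom to the responding cytoplasm. Inhibition will be underestimated, and a useful compound may be discarded. Reversal, as in the mice, would require the ring to change in the opposite direction.

No verdict is yet possible. Biofilm supported by anaerobic respiration can lie mainly on the bottom, and an empty plasmid can thicken the ring until a twofold effect disappears. Retest with plasmid-free cells alongside, with and without DMSO. Photograph wells from below and from the side before dissolving anything, and judge inhibition on the bottom, scoring the ring separately.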